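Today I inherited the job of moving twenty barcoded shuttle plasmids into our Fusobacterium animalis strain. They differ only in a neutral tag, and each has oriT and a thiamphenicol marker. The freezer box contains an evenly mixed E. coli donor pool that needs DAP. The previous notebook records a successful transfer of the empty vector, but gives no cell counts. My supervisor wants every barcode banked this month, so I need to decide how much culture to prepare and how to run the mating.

Getting the empty vector in required one lucky cell. Getting twenty tags with 95% probability requires about k × ln(20k) independent events, so 20 × ln(400), or 120. At an untreated efficiency of 10^-8 to 10^-7 per recipient, that means 1.2 to 12 billion recipients. I'll aim above the high end, since tags are never perfectly balanced and colonies can be siblings.

My other big decision is pretreatment. Heat shock is tempting, but what helps other bacteria need not help this one, and I shouldn't expect anything from 15 minutes at 42°C. Ethanol can give something like a fourfold lift, so choosing heat might cost three quarters of the efficiency available. I'll start with ethanol.

On the day, I'll start the donor about 9 hours before harvest. Three hours later I'll start the recipient anaerobically in tryptic soy broth plus 5 µg/mL hemin and 1 µg/mL menadione. Both get a 5-minute spin at 3,500 × g and a wash in drug-free medium.

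Only the recipient then goes into 12% (vol/vol) ethanol, for 15 minutes. I must wash that out before adding donor.

Next I'll bring them together in 1 mL of the same broth, pellet for 5 minutes at 1,500 × g, and spot onto Columbia agar with hemin, menadione and 300 µM DAP. They stay anaerobic at 37°C for 18 to 20 hours. Selection is also anaerobic, on 5 µg/mL thiamphenicol, with DAP left out to stop the donor growing.

The gain is established for only one strain, and its mechanism is unknown. Before using the pool, I'll rehearse with empty vector on three independent cultures, each divided among ethanol, heat and nothing. I'll record viability before and after, frequency, and total yield, because a better ratio is useless without more colonies. If ethanol kills too many, I'll cut the time or dose. Yield will also settle the donor ratio. I'll bank the set once genotyping accounts for every tag.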